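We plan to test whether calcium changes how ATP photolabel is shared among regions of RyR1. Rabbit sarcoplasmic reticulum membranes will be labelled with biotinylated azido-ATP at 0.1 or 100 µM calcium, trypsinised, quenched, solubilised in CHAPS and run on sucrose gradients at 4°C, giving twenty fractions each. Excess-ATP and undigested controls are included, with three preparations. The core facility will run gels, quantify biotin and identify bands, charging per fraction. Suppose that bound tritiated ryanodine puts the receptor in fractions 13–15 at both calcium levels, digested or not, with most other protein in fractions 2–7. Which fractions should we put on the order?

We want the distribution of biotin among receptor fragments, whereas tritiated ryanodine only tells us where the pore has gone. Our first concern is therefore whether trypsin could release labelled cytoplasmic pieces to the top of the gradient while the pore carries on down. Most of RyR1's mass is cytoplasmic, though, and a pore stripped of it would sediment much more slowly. The unchanged peak excludes that wholesale loss, but would it reveal one missing domain? Losing 60 kDa from each 560-kDa subunit would slow a similarly shaped particle by only about 7%, or roughly one fraction. We could overlook that, and a domain containing an ATP site could take a large share of the label with it. Peak-only shares would then be distorted, and calcium-dependent shedding could pass for altered labelling.

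Our undigested controls might reveal missing biotin, but could not say which region had gone. The piece itself would lie in the upper fractions, mixed with competably labelled calcium pump fragments.

We will therefore submit the whole gradient, pooling adjacent fractions outside 13–15, and ask for competable bands to be identified in every pool, including those covering 2–7. Each receptor region's label will be totalled wherever it sediments before we compare calcium levels.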